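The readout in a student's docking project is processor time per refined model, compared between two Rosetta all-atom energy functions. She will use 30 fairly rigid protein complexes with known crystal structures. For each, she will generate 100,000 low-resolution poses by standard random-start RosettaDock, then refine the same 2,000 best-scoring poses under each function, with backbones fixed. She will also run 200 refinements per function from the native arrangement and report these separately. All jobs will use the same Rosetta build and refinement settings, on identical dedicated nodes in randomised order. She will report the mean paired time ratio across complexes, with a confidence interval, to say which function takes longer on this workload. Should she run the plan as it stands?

Let's see what would produce a time ratio away from one. If one function really costs more on this workload, its jobs should take longer on the same starting poses, across complexes. What else could give us that picture?

Hardware or scheduling could, but she has identical dedicated nodes, one build and randomised order, so drift shouldn't favour either function. Different inputs could, but both get the same 2,000 poses. And those are chosen by the low-resolution score, before either all-atom function has had a say.

The thing that gives me more pause is the random-start search. Even with 100,000 poses and fairly rigid partners, some complexes may have few or no near-native poses in the selected set. Backbones taken from the bound crystal structures could also make docking unrealistically easy. Either would matter if she were asking which function finds the right structure. But a wrong pose still has to be repacked, minimised and scored, and refining mostly wrong poses is what a global docking workload involves. Native interfaces might cost a different amount, but those 200 runs are reported separately, so they can't distort the main ratio.

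Now, might one function look faster because it converges in fewer steps, or sends more poses out through an early filter? It might, even with identical settings. Then she couldn't conclude that each energy evaluation is cheaper, or that the models are equally good. But she is only claiming processor time per refined model under this protocol, and how much work a function induces is part of that cost. Start-up overhead should be small when spread over thousands of refinements, and a shared overhead would pull the ratio towards one without reversing it.

That leaves the uncertainty. Poses from one complex aren't independent examples of docking problems, but she is summarising across 30 complexes, which is the right unit. Pairing takes out most of the effect of protein size, and 2,000 refinements per function should average away most run-to-run noise. If the functions are close, the interval will show that.

So the things that could go wrong here bear on claims she isn't making. Yes, she should run the plan as it stands.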